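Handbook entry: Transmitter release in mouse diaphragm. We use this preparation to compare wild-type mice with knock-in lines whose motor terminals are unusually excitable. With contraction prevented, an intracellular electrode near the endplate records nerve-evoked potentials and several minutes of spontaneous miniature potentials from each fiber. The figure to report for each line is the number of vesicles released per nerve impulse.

A spontaneous event need not be one vesicle. At hyperexcitable terminals, minis can stay enlarged even after tetrodotoxin or calcium removal eliminates giant events, so dividing by their mean undercounts release. Multivesicular release is the probable cause, but the evidence is indirect and comes from flies, so test each mouse line.

1. Record the mean evoked amplitude, V, in normal saline, since this is the response you want to explain.
2. Without tetrodotoxin, reduce calcium separately for each line until about 80% of stimuli fail. Roughly 90% of successes should then be single vesicles.
3. Collect about 100 successes at the expected latency, stimulating well above threshold so that failures reflect release.
4. Take quantal size, q, from the first histogram peak above the failures, because the mean includes multiples.
5. Calculate vesicles per impulse as V/[q(1 − V/D)], where D is reversal minus resting potential. This approximately corrects nonlinear summation, provided resting potential and input resistance are comparable between salines.
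6. Reduce calcium again to confirm that the peak stays put. If minis match it, the ordinary ratio is adequate.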